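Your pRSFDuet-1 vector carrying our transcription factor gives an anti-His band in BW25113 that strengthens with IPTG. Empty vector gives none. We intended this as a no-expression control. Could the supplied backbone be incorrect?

The backbone is probably correct. BW25113 lacks T7 RNA polymerase, but a high-copy T7lac plasmid like this can still give IPTG-dependent expression, probably because host polymerase transcribes through the LacI-controlled operators. The yield is modest, but it can exceed a transcription factor's native level even with little or no IPTG.

The band alone is no reason to suspect a mix-up, but if you want to check:

1. Blot beside an induced BL21(DE3) culture carrying the construct. A much weaker BW25113 band fits expression by host polymerase.
2. If they are comparable, PCR your strain for the T7 polymerase gene, and start from a verified stock if it is positive.
3. If it is negative, sequence the whole plasmid to check for a T5 or tac promoter, which would indicate the wrong backbone.

For a no-expression control, use empty vector or the construct with an early stop codon, since an uninduced culture may still contain active protein.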